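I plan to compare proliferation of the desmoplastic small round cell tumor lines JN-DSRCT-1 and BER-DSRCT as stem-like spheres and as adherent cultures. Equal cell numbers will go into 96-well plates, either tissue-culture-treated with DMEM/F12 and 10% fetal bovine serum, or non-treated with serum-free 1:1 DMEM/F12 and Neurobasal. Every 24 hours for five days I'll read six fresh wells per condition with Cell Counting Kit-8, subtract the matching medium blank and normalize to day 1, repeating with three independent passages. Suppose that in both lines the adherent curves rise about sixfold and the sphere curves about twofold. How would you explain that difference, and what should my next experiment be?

My first question is whether the spheres could be dividing just as fast while reducing less dye, since CCK-8 reports metabolism. Normalizing each condition to its own day 1 cancels any constant difference in signal per cell. To explain the whole gap, the spheres' signal per cell would have to fall a further threefold relative to adherent cells between days 1 and 5. Adaptation and compaction could contribute, but a drift that large in both lines seems unlikely for young, small spheres and a soluble dye.

I also notice that medium and attachment change together. Losing serum mitogens or anchorage could easily slow division or increase death, so slow growth alone would not show stem-like quiescence.

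I would therefore read this as slower net growth under sphere conditions, with doubling times of roughly four days versus a day and a half, most likely from reduced cycling without serum. Next I would measure EdU incorporation, DNA content and cleaved caspase-3 on days 2 and 5, alongside viable counts after dissociation, to separate slower division from cell loss. Crossing both media with adherent and ultra-low-attachment surfaces would identify the cause, and returning spheres to serum would show whether the slowdown is reversible.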